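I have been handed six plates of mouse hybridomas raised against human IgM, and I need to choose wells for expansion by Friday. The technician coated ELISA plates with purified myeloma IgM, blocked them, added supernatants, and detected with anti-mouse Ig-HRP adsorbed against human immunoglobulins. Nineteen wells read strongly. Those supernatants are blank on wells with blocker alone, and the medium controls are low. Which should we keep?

My first question is whether anything on this plate could grab a mouse antibody regardless of its specificity. Anti-human IgM capture serum can do that to mouse IgM, even after adsorption on mouse Ig, making any IgM secretor look positive. That would call for an F(ab')2 coat and parallel protein G detection.

Here, though, the purified antigen sits directly on the plastic, so there is no capture serum to worry about. The ordinary reading holds. I will expand all nineteen as candidate binders, then subclone and check specificity as usual.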